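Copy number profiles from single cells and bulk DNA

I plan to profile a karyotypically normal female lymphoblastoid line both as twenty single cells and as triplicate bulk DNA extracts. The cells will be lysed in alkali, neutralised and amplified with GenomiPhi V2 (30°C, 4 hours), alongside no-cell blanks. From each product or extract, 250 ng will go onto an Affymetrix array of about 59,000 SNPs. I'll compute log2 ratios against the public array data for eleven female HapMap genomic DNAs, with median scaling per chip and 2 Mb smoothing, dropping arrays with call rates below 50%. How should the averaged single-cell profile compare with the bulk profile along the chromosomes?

Let's look at what goes into each ratio. For the bulk samples, we compare unamplified extract with similar reference DNA. For single cells, only the numerator has undergone GenomiPhi amplification, so any regional preference appears as copy number.

Random unevenness should shrink roughly four- to fivefold when we average twenty cells. But amplification also depends on GC content and repeats, which are the same in every cell. Those biases can extend over megabases and survive 2 Mb smoothing. Median scaling only shifts the whole profile, and the call-rate filter only removes poor arrays. A regional shortfall of 30% gives a log2 ratio near −0.5, enough to resemble a loss, and that is plausible after roughly millionfold amplification.

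Using public references may add laboratory effects, but these should largely be shared by both profiles.

We should expect the bulk profile to lie near zero, including X, while the single-cell average shows reproducible waves and false losses, particularly in GC-rich subtelomeric regions and around some centromeres. Recurrence across cells would not make these real deletions. We should normalise against independent normal single cells amplified and hybridised identically, correct for GC content, mask persistently weak regions, and confirm remaining changes by FISH.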